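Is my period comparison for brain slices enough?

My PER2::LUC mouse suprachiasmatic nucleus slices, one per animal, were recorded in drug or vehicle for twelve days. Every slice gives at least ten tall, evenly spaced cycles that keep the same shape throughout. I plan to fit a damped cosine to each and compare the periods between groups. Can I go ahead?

Yes. Period estimators can disagree about the direction of an effect when a recording has only a few shallow cycles, where one misshapen wave can shift the answer considerably. That calls for checking the fit against peaks, troughs, and rising and falling crossings separately. Your slices give ten or more strong cycles of constant shape, so those landmarks all advance together. Detrend, fit each slice, glance at the residuals, and compare the groups with the animal as your replicate. Report the period difference with its confidence interval.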